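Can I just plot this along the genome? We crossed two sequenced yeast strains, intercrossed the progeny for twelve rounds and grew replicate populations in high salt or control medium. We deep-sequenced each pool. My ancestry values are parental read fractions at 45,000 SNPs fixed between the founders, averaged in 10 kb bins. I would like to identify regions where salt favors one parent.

Yes, go ahead. Small bins mislead when software has to recognize short, ancient introgressed tracts, because it finds them more readily where recombination is low. You count known parental alleles directly, so tract length has no bearing on whether ancestry gets seen, and comparing tract callers would add nothing.

Filter out badly mapping sites, subtract the control frequency from the salt frequency in each bin, and plot the difference. Follow up regions that shift consistently across replicates by more than the controls vary among themselves. Expect each peak to include linked passenger genes.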